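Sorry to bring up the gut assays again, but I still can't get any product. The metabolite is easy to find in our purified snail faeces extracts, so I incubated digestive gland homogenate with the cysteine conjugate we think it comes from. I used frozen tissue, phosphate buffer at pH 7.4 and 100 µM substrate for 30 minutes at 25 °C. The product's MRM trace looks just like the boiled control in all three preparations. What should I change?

My best bet is a missing cofactor, since homogenising dilutes them and you don't mention adding any. If the product is the N-acetyl conjugate, add 0.5 to 1 mM acetyl-CoA. For a monooxygenase, use 1 mM NADPH. For a methylthio product, try 50 µM pyridoxal phosphate plus 0.5 mM S-adenosylmethionine.

I would test the other likely causes in the same run:

- The enzyme may be damaged by freezing or digestive proteases. Compare fresh tissue, prepared on ice with protease inhibitors, at 1 to 2 mg protein per mL, sampling at 0, 30, 120 and 240 minutes.
- The product may be destroyed or its signal suppressed. Spike your purified metabolite into live and boiled homogenate. Loss only in live tissue means degradation, so try washed microsomes and cytosol separately. A weak signal in both points to suppression or poor extraction.
- The pH may be wrong, so compare 6, 7.4 and 8.
- If your metabolite is an isothiocyanate's cyclic mercaptopyruvate conjugate, it can form during purification from a 4-amino analogue that your MRM would miss. Snails may not make this, so check assays and fresh crude faeces extract for an earlier peak 0.984 Da lighter. Follow both with and without 1 mM 2-oxoglutarate, since the amino form suggests amino group oxidation, whereas keto acid dependence suggests transamination.

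Follow substrate loss too, as disappearance without product suggests a competing reaction or an intermediate. If both traces already contain a peak, desalt the extract, since endogenous metabolite could hide new product.

If everything stays blank, give live snails the conjugate, ideally labelled. Conversion would send me to kidney, intestine and gut contents, since a faecal metabolite could be microbial. No conversion would make me question the precursor.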